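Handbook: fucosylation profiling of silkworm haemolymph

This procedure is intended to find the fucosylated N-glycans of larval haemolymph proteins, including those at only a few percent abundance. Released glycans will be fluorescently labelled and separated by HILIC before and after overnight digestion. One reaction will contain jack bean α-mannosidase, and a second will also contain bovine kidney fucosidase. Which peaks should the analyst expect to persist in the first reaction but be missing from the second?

Loss of a peak after adding fucosidase does not establish that it held fucose. Expect susceptible fucosylated glycans to move, but allow for minor fucose-free ones ending in GlcNAc to go too. This happens in tsetse saliva with Sigma-Aldrich bovine kidney fucosidase in 16-hour combined digests, probably owing to trace β-N-acetylglucosaminidase. For silkworm samples and your own enzyme lot, it is a risk to check as follows.

1. Mark peaks lost only in the second reaction as unassigned. Counting them straight away could overstate fucosylation.
2. Incubate another aliquot for 16 hours at 37°C with just Streptococcus pneumoniae β-N-acetylglucosaminidase, in 10 μL of 50 mM sodium acetate. Include an undigested control. Removal of a marked peak indicates terminal GlcNAc, which shields its arm from mannosidase.
3. Determine each marked peak's composition from mass spectra of undigested material, using 146 Da for fucose and 203 Da for GlcNAc. This matters most, since a glycan removed in step 2 can contain fucose as well.
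4. To trace an unexplained loss, incubate the pool with and without fucosidase alone, at the buffer, dose and duration of the second reaction. This isolates the preparation's own effect. Shedding 203 Da shows glucosaminidase activity, while shedding 146 Da from the marked glycan shows true fucose. If that glycan stays put, look at the mannosidase step or sample handling.
5. If side activity appears, begin by trying a recombinant fucosidase or less incubation time. Redo step 4 and digest a fucosylated standard, because the change must remove the unwanted activity while keeping the wanted one.
6. Report as fucosylated the peaks whose compositions include fucose, and exclude those supported only by their absence from the second reaction.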